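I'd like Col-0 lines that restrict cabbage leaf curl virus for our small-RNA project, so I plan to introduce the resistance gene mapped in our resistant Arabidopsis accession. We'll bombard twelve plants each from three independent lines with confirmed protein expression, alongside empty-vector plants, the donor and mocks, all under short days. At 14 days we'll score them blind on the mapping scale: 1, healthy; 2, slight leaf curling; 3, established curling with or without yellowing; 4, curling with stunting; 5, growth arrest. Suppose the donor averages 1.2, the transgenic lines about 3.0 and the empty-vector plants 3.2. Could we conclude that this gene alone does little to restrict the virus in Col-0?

To get from those scores to that conclusion, we need the inoculation to have worked, the gene to be expressed, and the symptoms to track the amount of virus. The empty-vector plants and mocks show that we have real disease beyond bombardment damage. Three independent lines with confirmed protein make silencing or an unlucky insertion an unlikely explanation, and blind scoring deals with our own expectations.

The link between score and virus is much weaker. Our plants sit at about 3, which covers established curling with or without yellowing. Suppose the gene cuts viral DNA tenfold, but enough virus still reaches the developing leaves to distort them. We would have green, curled transgenics beside yellow, curled controls, and we would correctly give both a 3. Geminivirus proteins disturb leaf development from a limited number of infected cells, so curling need not fall in proportion to viral load. With the controls at only 3.2, few have reached stunting by day 14, so we also have little chance to see protection from severe disease.

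Does the donor rescue us? Its 1.2 shows that the scale detects nearly complete freedom from symptoms, which may have been all the mapping required. It doesn't tell us where substantial but partial restriction would score, and that is a plausible outcome when we move one gene out of its native background. More plants would only give us a more precise average of the same broad category.

So we could conclude that the gene does little to change this symptom score at 14 days, but we would run a real risk of discarding lines that restrict the virus well. Let's keep the design and measure viral DNA by qPCR, normalized to a host gene, in matched new leaves that emerged after bombardment, avoiding residual inoculum. If the transgenics carry about as much as the empty-vector plants, we can then say that adding this gene alone does little to restrict the virus in Col-0.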